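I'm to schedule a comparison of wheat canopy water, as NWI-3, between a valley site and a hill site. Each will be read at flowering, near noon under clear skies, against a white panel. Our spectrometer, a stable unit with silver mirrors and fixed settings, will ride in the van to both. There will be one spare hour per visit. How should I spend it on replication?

Changing illumination is the obvious worry, but clear noon skies and white referencing cover that.

What gives me pause is comparing two datasets whose errors are each estimated internally. Anything in the apparatus that is constant within a set but differs between sets escapes those errors. With this index, different mirrors or gratings can leave an offset at 970 nm that survives the white panel and makes one site look drier. That would call for simultaneous readings with both configurations and correction to one scale.

But it takes two configurations, and the same stable unit travels to both my sites with the same settings. The readings already share a scale, so there is nothing to cross-calibrate.

I'll spend the hour on additional independent plots, average the scans within each plot, and compare the site means directly, with plots as replicates.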